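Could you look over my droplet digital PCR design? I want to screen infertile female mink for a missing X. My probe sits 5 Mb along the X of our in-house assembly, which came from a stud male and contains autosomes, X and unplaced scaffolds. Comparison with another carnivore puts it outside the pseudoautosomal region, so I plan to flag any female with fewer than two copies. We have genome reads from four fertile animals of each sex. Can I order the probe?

First establish that normal females carry the target. Your stud's Y sequence may have been assembled into his X, and a probe there would flag every healthy female.

Divide each animal's read depth by its autosomal mean, retaining uncovered positions. In windows across the X, calculate S = 1 − (mean female depth / mean male depth). Look at the probe's own neighbourhood, because a whole-chromosome average can conceal megabases of Y.

You want S near −1, which predicts two copies in females and one in males. A value near 0 predicts two in both. Above about 0.7, females have less than 30% of male depth, and the region is candidate Y, with no copies in females and one in males. Check that pattern in every animal and confirm it by male-specific PCR. Some real Y scores lower, so avoid ambiguous windows too.

Place the probe well inside a stretch scoring near −1, then verify two copies in fertile females and one in males before screening.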